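Dear student,

Calmodulin can fill most of the light-chain sites on a myosin motor and still be missing when the motor is pulled out of an extract. The washes probably carry off partners that let go quickly. The tightest binder remains, and gets credited with every site.

Immunologists meet something similar when they lift macrophages with prolonged, warm Accutase. The cells stain weakly for the surface protein CD11b, probably because the enzymes trim it along with their attachments. Both workers risk describing what their method left behind as though it were what nature supplied. Now consider your project.

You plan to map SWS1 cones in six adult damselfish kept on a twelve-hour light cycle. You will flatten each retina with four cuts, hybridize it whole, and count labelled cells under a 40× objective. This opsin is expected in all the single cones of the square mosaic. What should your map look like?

Your census comes after lengthy permeabilization and washing, and steps like these can dislodge anything exposed or loosely attached. Your photoreceptors stand where calmodulin and CD11b stood, while the retinal sheet, like the motor or macrophage, comes through. Some maps may be reasonable, but expect others to be low and blotchy. You could mistake the best-preserved patch for the region of sharpest vision.

Hybridization can depress cone counts and shift their peaks, probably because photoreceptors come away, and there is no general correction factor. Fortunately, you can recognize a single cone without any label, which the immunologist cannot do for CD11b. Mark both eyes for orientation, and hybridize just one to establish that single cones are positive throughout its intact areas. Mount the other fixed and unhybridized, photoreceptors upward. Count single cones and double-cone pairs separately at about 200 systematic random sites, checking for roughly two pairs per single cone. Then draw your SWS1 map from those single-cone counts.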